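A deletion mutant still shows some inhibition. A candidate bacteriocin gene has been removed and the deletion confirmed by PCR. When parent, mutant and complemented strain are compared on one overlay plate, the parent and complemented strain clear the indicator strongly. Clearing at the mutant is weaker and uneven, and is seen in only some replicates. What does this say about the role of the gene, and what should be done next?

The gene probably accounts for most, and possibly all, of the activity, since deleting it reduces inhibition and complementation restores it. The residual clearing is not yet evidence of a second inhibitor, which should recur when the mutant is plated alone.

My first suspect is carryover from the parent or complemented strain. A poorly diffusing peptide can remain on the agar surface, where the molten overlay may sweep it onto the mutant's position, even from a distant spot whose cells were killed or removed. Pouring can also move cells, and neighbouring zones can overlap. Look over the whole plate: detached patches, or clearing that trails along the pouring direction or faces a producer, would fit. The next possibility is a mutant stock containing some parent cells. Less likely is a weak effect near the detection limit, from acid, nutrient depletion or another antimicrobial.

The quickest test is to put each strain on its own plate and run the shared layout alongside, using three independent cultures and the same indicator suspension. Match the inocula, dry the spots fully, kill them in place and pour gently from the edge. Include a related non-producer to show the background. If the mutant clears only on shared plates, the neighbours are responsible. Use separate plates for your final data, since wider spacing may not prevent carryover.

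If it still inhibits alone, restreak twice and test several single colonies. Check them with primers inside the deleted region, because flanking PCR favours the shorter deletion product and can miss a minority of parent cells. You can also culture from an odd patch on an unkilled plate and test those colonies the same way.

Should a pure, isolated mutant remain active, try buffered, low-sugar agar for acid, catalase for peroxide, and proteinase K spotted beside the growth for a protein or peptide. A protease-sensitive zone would justify searching the genome with antiSMASH or BAGEL and making a double mutant. For the final comparison, include an empty-vector mutant if you complemented on a plasmid, and omit selective antibiotics from the assay, washing the inocula so that none reaches the indicator.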